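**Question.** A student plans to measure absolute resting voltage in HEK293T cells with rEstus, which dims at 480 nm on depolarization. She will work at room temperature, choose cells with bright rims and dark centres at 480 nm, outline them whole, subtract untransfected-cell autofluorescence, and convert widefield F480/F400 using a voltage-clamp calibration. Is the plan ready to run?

**Model answer.** She treats everything enclosed as the material of interest, so anything else retained will swell the measurement. Detergent extractions suffer similarly when an overlooked watery layer stays beneath the extract and is counted in its volume.

Here the overlooked material is internal sensor. A centre that is dark at 480 nm can conceal compartments that fluoresce strongly at 400 nm, probably owing to acidity. These don't report surface voltage, but they raise F400, so cells with more appear more depolarized.

The plan needs changing, since untransfected cells reproduce none of this signal. She should locate a thin membrane band at 480 nm, trim wherever it touches 400 nm spots, and take both background-subtracted intensities from those pixels, in calibration and test cells alike.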